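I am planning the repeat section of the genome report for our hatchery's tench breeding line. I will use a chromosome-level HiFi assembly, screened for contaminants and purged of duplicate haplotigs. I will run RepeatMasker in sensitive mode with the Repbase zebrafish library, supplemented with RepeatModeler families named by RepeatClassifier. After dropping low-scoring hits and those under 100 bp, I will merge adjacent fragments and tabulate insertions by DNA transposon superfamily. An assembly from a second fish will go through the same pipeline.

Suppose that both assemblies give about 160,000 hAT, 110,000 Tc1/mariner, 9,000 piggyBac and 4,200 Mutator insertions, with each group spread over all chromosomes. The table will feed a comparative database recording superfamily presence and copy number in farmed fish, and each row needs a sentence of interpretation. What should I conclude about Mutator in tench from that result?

The 4,200 figure counts stretches of DNA that resemble library entries labeled Mutator. It could combine real Mutator copies, unrelated nonautonomous elements and other repeats that happen to sit inside a consensus bearing that name. RepeatClassifier can name a whole family from a short similarity, and every match then inherits the label. Just one or two wrong or chimeric families could supply the entire row, with none of the counted fragments covering a Mutator transposase.

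That matters more here than for hAT, Tc1/mariner or piggyBac, which are familiar components of fish genomes. Mutator-like elements occur in animals, but their distribution is patchy, so presence in tench is a claim that needs its own evidence. A zebrafish label does not settle it, especially if that entry has no coding sequence.

Contamination is unlikely after screening, with hits on every chromosome in two fish, and purging makes duplicate haplotigs a poor explanation. But a misnamed tench repeat would also be widespread and shared by both fish. Running the same libraries and classifier twice should reproduce any naming error faithfully.

My filters do not help much with identity either. They remove short, weak matches, whereas copies of a mislabeled family will match their own consensus strongly and pass. They could even discard ancient, eroded Mutator remnants while keeping a younger impostor. Merging fragments improves the count without testing the name.

I am confident that this result would show reproducible interspersed repeats, but I could not yet say that any are Mutator, and misclassification is a serious possibility. A presence field in a database would hide that uncertainty. Before submitting, I will break the row down by consensus and inspect the main contributors for a Mutator-type DDE transposase domain, with element ends and target duplications of about 9 bp as supporting evidence. Only families that hold up will count toward copy number.

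Until then, the row will read: "About 4,200 repeat matches were automatically labeled Mutator in each assembly, but the presence and copy number of this superfamily in tench remain unconfirmed."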